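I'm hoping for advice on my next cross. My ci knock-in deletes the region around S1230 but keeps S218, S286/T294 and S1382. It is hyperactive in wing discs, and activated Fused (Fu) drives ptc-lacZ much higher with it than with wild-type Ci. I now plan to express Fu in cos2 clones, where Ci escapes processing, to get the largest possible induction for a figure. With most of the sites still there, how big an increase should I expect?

Expect a decrease or no change. Without Cos2, Fu strongly stimulates intact Ci but often inhibits variants missing a site cluster, even hyperactive ones. Cos2 probably helps Fu use the remaining sites. The evidence is limited, so check directly in smo and smo cos2 clones, each with and without Fu. Divide clone ptc-lacZ by the wild-type anterior-posterior border signal from the same experiment, subtract the no-Fu value, and test two-sided. Include dose-matched wild-type Ci, which should rise in both backgrounds. For your induction figure, keep Cos2 present.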